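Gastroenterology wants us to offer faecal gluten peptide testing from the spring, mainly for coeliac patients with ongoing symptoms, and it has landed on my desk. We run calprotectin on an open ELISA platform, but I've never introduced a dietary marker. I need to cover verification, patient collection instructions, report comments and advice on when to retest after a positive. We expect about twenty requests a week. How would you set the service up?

I'd run a commercial faecal gluten immunogenic peptide ELISA, such as Biomedal's iVYLISA GIP Stool, in one weekly batch on your existing platform, after confirming its local regulatory status. Twenty samples in duplicate with standards and controls take just over half a plate. It needs its own extraction, so budget for bench time and a heated incubation. Referral or lateral flow testing is better if demand stays low.

For verification, run negative, near-cutoff and positive pools, with five replicates on five days, including separate extractions because sampling contributes much of the error. Check the quantification limit, dilution linearity and transport stability, and exchange 20 to 40 samples with an established laboratory. Keep a low pool for ongoing QC, and continue exchanges if you can't find an EQA scheme.

Ask patients to eat their usual diet, without any gluten challenge, and to sample three areas of the stool into a plain pot, avoiding urine and toilet water. Two samples three or four days apart, one just after a weekend, catch intermittent exposure better, but double your workload, so cost that now. Request dated pots and return within a day, then freeze at minus 20 °C.

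A positive comment could read, "Gluten peptides detected, consistent with ingestion within approximately the past week, occasionally longer. Exposure is often unintentional, and the concentration does not reliably indicate dose, timing or mucosal damage. Dietetic review is suggested." For negatives, use, "Gluten peptides not detected. This does not exclude intermittent exposure or active coeliac disease." Report results within your measured imprecision of the cutoff as borderline and request another sample.

Retesting intervals aren't well established, but I'd repeat two samples four to six weeks after dietetic review. Discourage retesting within about two weeks of a positive, since one large exposure can reappear after negative stools and look like a new lapse. Persistent symptoms with repeated negatives should prompt investigation for other causes and consideration of biopsy. Agree that pathway with gastroenterology and the dietitians before launch, and make sure the leaflet tells patients plainly what the test detects.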